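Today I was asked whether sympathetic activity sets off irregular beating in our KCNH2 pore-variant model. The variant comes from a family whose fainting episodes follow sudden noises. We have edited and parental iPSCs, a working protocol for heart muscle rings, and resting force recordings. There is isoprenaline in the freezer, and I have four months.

First I must fuse sympathetic organoids carrying this variant to the rings, because KCNH2 defects can make the nerves themselves overactive. Isoprenaline skips those nerves and could regularize beating, falsely reassuring me.

Once they have grown together for six weeks, I'll record baseline, block muscarinic effects with 100 nM atropine, and give 30 µM nicotine. I'll compare the change in interbeat-interval standard deviation during the opening 30 seconds against all-parental tissues. Irregularity that survives propranolol could still be neuronal. Support comes from few variants, so I'll also check nicotine on neuron-free rings.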